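An RNA biochemist would naturally assume that equal methylation gives equal signal. The mark m1A is detected because it trips a copying enzyme, but at some sites the enzyme often reads straight through, possibly because of folding. A calibration from a readily detected site then understates methylation elsewhere. Generally, the fraction of cases that register belongs to the system in which it was measured.

**Exercise.**

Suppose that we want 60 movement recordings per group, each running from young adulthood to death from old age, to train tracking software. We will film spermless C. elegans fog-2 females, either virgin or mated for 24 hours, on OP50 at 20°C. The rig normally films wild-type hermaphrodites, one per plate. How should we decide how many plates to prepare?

**Solution.** Only some starters will register, and taking that fraction from other animals would project their success onto ours. Hermaphrodites resemble the easily detected site: their yield suggests 65 plates, which might give fewer than 30 recordings. Unlike missed methylation, though, lost worms are visible, so calibration needs only counting.

Vulval rupture can end over half of virgin recordings, against roughly 1% for desiccation on the wall. Brief mating almost eliminates rupture, but internal hatching can then end about half.

Divide 60 by a retention of 0.40–0.45, and prepare 135–150 plates per group, with more for unsuccessful matings. Not every laboratory finds the same losses, so follow a first batch until all have died, note why each recording ends, and adjust the divisor.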